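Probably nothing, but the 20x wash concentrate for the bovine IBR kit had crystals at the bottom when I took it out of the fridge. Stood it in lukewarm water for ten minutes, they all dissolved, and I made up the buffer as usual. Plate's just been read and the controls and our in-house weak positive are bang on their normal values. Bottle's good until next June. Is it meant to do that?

Yes, that's normal. The salts in a 20x concentrate often crystallise in the cold, and gentle warming is the standard fix. You dissolved everything before diluting, so the buffer was the right strength, and with your controls on their usual values you can report the plate.

The crystals will probably return in the fridge, so just warm and swirl until clear each time before pouring any off.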